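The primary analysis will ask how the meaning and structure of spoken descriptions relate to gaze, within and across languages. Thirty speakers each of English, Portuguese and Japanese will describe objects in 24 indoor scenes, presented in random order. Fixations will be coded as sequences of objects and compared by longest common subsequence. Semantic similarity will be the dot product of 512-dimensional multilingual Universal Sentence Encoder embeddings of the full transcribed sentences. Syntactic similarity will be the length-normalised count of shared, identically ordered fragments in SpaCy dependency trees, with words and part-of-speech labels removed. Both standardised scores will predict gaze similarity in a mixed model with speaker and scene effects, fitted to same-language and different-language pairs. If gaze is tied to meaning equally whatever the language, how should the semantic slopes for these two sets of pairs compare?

Overlap between your predictors is worth considering, since descriptions with similar meanings often have similar structures. However, removing words and part-of-speech labels leaves the syntactic score with little beyond tree shape, and fitting both scores together estimates each conditional on the other. They would need to be very strongly correlated to make the semantic slope unstable, which is unlikely here.

The encoder could also measure meaning less faithfully across languages, particularly for pairs involving Japanese. A uniform drop in similarity would only shift the intercept, whereas extra noise could flatten the slope. But the encoder is trained to align translations and covers all three languages, and concrete descriptions of indoor objects are favourable material. Language-specific noise would have to be a substantial fraction of the variation in what people describe to change the picture, so I'd expect only a modest effect.

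If gaze is tied equally to meaning, you should see positive semantic slopes of about the same size in both sets, even if different-language pairs have lower average similarity. Standardise on one common scale, include pair type and its interactions with both scores, and avoid reading a small slope difference as evidence of language-specific gaze.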